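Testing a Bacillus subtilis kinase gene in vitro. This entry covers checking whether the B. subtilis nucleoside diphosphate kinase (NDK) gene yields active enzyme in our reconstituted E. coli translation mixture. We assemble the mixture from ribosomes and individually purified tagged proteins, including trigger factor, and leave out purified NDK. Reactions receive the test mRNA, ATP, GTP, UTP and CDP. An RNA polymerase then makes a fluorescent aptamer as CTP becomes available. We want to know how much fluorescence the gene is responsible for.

Leaving out purified NDK is insufficient, because host NDK accompanies other components. A 0.1% impurity in a micromolar protein supplies nanomolar enzyme, which can mask the gene's contribution.

1. Leave out trigger factor too. This matters most: its preparations can keep high NDK activity through stringent repurification, and translation works without this chaperone. If your product needs it, use only a batch shown to be clean.

2. Test each component before and after cleaning to locate the activity. Incubate it at twice working concentration for two hours at 37°C with 2.5 mM ADP and 1.25 mM CTP in 100 mM HEPES-KOH (pH 7.6), 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. Measure ATP fluorometrically. Include a no-CTP control, because myokinase makes ATP from ADP alone.

3. Pass each remaining tagged protein through two successive affinity columns to strip host enzyme. Start with high-salt, nonionic detergent washes and adjust using step 2.

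4. Wash the ribosomes, another possible carrier. Base buffer is 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Dilute twentyfold in base containing 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol. Pellet at 150,000 g for two hours at 4°C, then rinse and dissolve in base with 30 mM KCl. Repeat. Remove wash residues by three rounds of tenfold dilution in the low-salt buffer and concentration on a 30 kDa filter.

5. Compare the assembled mixture with a blank and 1.6 and 16 nM NDK, since small impurities add up. Confirm that NDK mRNA increases fluorescence.

6. Check yield, which cleaning can lower. Reserve some less purified mixture for expression gels.

This procedure rests on one laboratory's preparations. Whether creatine kinase and myokinase must also go is unsettled, so measure background CTP formation with and without each.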